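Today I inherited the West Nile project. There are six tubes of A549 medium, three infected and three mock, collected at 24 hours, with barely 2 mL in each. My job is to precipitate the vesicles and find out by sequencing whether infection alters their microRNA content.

Virions would precipitate too and contribute their own RNA. Fortunately, they tolerate heat less well than vesicles. I'll give all six clarified samples RNase A at 1 U/mL, then an hour at 56°C, and spin at 3,000 × g for 15 minutes at 4°C before precipitating the supernatant. The enzyme goes in first to digest RNA as virions break, because heating alone leaves viral traces even when infectivity is gone. Support for this is limited, so I'll first check plaques, viral RT-PCR and vesicle integrity on aliquots.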